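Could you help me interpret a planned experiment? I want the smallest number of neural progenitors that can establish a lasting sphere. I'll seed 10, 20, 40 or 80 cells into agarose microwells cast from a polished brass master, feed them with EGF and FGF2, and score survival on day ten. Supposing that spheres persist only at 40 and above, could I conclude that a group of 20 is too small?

Your conclusion would rest on the size of a group that you haven't counted, gathered by sliding down a cast surface. Soft castings can be scarred as they leave the master, and a scarred slope retains things by its shape, however nonstick its chemistry.

A well given 20 progenitors might therefore assemble only 12, with the others scattered above your focal plane. Those 12 could compact normally and then die, and you would declare 20 insufficient without ever having tested it. Trapping would push your apparent threshold upward. As planned, you could say only that seeding 20 cells in these wells is insufficient, with incorporation unmeasured.

Although cells don't adhere to agarose, walls damaged during mold removal can catch something like 10–50% of them and keep the majority for days. Polishing offers little protection. The figures are tentative and may differ for progenitors, so regard each seeded number as a maximum and measure the real one.

Count about ten trial dispenses per dose, keeping the suspension stirred. At a fixed early time, focus through several wells per dose and casting batch, from the rim downward. Subtract every cell outside the aggregate from the delivered count, and confirm by counting nuclei in a few aggregates before much division occurs. Then state your threshold in measured founders. You can call a group of 20 too small if about 20 are delivered and the walls are essentially empty.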